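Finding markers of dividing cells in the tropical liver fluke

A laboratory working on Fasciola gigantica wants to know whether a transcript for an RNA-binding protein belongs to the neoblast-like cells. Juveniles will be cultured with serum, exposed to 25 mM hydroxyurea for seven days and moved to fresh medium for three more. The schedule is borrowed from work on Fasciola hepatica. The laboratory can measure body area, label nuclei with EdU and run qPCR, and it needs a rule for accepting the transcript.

Base the rule on measured proliferation. In juvenile F. hepatica on this schedule, expect growth to resume after washout while EdU-positive nuclei remain scarce. A true neoblast transcript should then stay low, so demanding its return would discard it. The evidence is limited, the transcript response is inferred, and F. gigantica may differ, so check directly.

1. Replace the unstable drug daily. Collect treated and age-matched untreated worms on days 7 and 10.
2. Give separate worms from each group a final 24-hour EdU pulse.
3. Assay the candidate alongside nanos and argonaute, and divide every readout by its same-day control.
4. If labelling and markers stay low, accept provisionally a candidate that falls with the markers and stays down. One that rises alone probably reflects growth or relief from stress.
5. If labelling recovers, expect the candidate to recover too.

Require a rebound only under a regimen shown to let labelling return, which may mean piloting lower doses, shorter exposures or longer washouts. Confirm the cell type by in situ co-localisation.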